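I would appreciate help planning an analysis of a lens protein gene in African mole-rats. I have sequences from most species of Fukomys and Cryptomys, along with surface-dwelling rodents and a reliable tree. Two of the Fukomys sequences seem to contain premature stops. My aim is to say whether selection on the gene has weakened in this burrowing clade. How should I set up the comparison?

Plan on getting an answer for each genus. RELAX estimates one K for all test branches, with values below 1 indicating relaxation. One genus can therefore produce significant intensification overall while its equally subterranean sister is relaxed.

1. Verify the stops against raw reads and map them onto the tree. Retain alignable copies, masking the disrupted codons.
2. Fix the two genera as your partitions now, and run the whole clade for a provisional result.
3. Test Fukomys, with its internal branches, against explicitly designated surface rodents. Leave Cryptomys unlabelled so that it stays outside the reference. Then reverse their roles and correct for multiple tests.
4. Compare the K estimates. Agreement in direction justifies the overall summary. Disagreement calls for separate conclusions, and a nonsignificant genus is unresolved.
5. Repeat without the disrupted copies to learn whether intact genes are also relaxed.

If a group containing verified pseudogenes shows intensification, suspect mixed selection or alignment errors. Remember also that relaxation alone does not show that the protein has stopped working.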